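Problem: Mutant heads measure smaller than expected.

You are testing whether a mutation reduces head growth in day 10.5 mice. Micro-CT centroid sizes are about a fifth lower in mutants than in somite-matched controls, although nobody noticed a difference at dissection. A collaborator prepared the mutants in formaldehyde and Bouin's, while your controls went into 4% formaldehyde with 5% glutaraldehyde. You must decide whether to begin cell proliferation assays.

Convert both groups to estimated fresh size before ordering reagents, because fixation alone could create this gap. Bouin's can shrink heads linearly by somewhat over a quarter, whereas glutaraldehyde mixtures generally take less than a tenth. A blanket 10–20% adjustment undercorrects one group, overcorrects the other, and preserves the false difference.

Divide the Bouin's centroid sizes by 0.735 and the scanned control values by 0.92, without cube roots. For illustration, 2.65 mm and 3.31 mm both become about 3.6 mm. Show the originals and divisors beside your estimates.

These factors come from scant evidence, and outcomes vary by laboratory. Confirm them by splitting normal litters between both protocols, photographing each embryo submerged in the same pose when fresh and after processing, and dividing each processed mean centroid size by its fresh mean. Since genotype and fixative are confounded, settle the growth question with identically prepared littermates.

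Distrust apparent facial differences as well. Scaling leaves distortion in place, and even a fixative that maintains size may let shape change during a scan in air.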